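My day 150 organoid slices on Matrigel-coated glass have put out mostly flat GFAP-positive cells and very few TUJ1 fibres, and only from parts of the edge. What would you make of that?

Most likely, few healthy neurons are reaching the glass. Astroglia are plentiful by day 150 and spread readily on Matrigel, while older neurons regrow less readily after cutting. I'd consider these causes, in order:

1. Neurons at the edge are sparse or damaged, since older organoids are uneven and often necrotic inside. Choose slices with a thick, healthy rim, cut at 250 to 300 µm in cold, oxygenated buffer, and plate that day.
2. The conditions favour glia. Use poly-D-lysine (0.1 mg/ml) followed by laminin (10 to 20 µg/ml), and Neurobasal/B27 with 20 ng/ml each of BDNF and NT-3. Omit serum, EGF, FGF2 and LIF.
3. Contact is patchy. Remove any agarose, let slices settle under a film of medium for an hour or two, and leave them undisturbed for three days.

The quickest check is to image the slice itself for TUJ1 and DAPI, ideally adding NeuN and cleaved caspase-3. Few or dying neurons point to the tissue. Healthy neurons along an attached but fibreless edge point to the conditions, while bare stretches that sit above the focal plane of the glass point to contact.

Allow two weeks before judging, as axons can follow the glia out. If fibres stay sparse, try day 70 to 100 organoids, or culture slices on air-liquid interface inserts if the age matters.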